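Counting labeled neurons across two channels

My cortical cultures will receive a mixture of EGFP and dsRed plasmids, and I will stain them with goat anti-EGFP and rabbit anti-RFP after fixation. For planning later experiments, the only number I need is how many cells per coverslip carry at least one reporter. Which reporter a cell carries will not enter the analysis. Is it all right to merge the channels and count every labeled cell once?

Yes, that gives the number you want.

This sort of stain causes trouble when the question is whether a green cell also carries the red reporter. With one combination of goat anti-EGFP and rabbit anti-RFP, EGFP-only cells in fixed cortical cultures stain for both, while dsRed cells remain red-only. Anyone measuring co-expression needs to stain an EGFP-only sample with the full antibody set first, and change the combination if it turns red.

You, however, are pooling all labeled cells. An EGFP-only cell counts as one if it looks green, and still counts as one if it looks green and red. A dsRed-only cell counts as one, and so does a cell that really has both. The false signal moves cells between categories that you are going to add together, so your total is the same whether or not your antibodies are affected.

You can go about it in the usual way.

1. Image both reporter channels and a nuclear stain in systematically spaced fields, keeping the settings constant.
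2. Set a background threshold for each reporter channel using an untransfected coverslip stained in the same way.
3. Identify individual cells by their nuclei, and mark a cell as labeled if its body exceeds the threshold in either channel.
4. Count each marked cell once. If your software gives separate channel counts, use total = green + red − double-positive. A falsely red EGFP cell adds one to both the red count and the double-positive count, so it cancels out.
5. Divide the total by the area imaged, and multiply by the culture area of the coverslip.

Simply adding the green and red counts would count some cells twice, but your merged count already avoids that. Keep the antibodies you have, and report the result as cells carrying at least one reporter.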